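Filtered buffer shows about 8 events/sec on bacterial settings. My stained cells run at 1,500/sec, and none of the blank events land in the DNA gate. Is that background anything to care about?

No, that background is fine, and you can go ahead with your samples. Eight events per second against 1,500 is about 0.5% of the total, assuming the same flow rate, and since none land in your DNA gate, they aren't contributing to your histograms. They are also far too rare to coincide with cells or occupy the electronics to any meaningful extent.

A few events per second is normal on bacterial settings. The gain is high and the threshold low enough to detect tiny particles and some optical and electronic noise, even in well-filtered buffer. I'd leave the threshold where it is, since raising it to get a silent blank could lose your smallest or dimmest cells and bias the distribution. There is no need to subtract anything, refilter the buffer or do extra cleaning.

For the run itself, the usual habits are enough:

- Save about a minute of the blank at your sample settings. That documents the background and gives you a baseline for later sessions.
- Set the stopping count on the DNA gate. Around 30,000 to 50,000 cells is plenty for most DNA histograms, and takes roughly 20 to 35 seconds at your rate.
- Use a low flow setting and let each tube settle for 10 to 15 seconds before recording. A narrow, steady sample stream gives the tightest peaks.
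- Keep cell density and dye concentration similar between tubes, so that peak positions stay comparable.

The background would only deserve another look if it climbed well above its usual level or began appearing inside the DNA gate. If that happens straight after a sample, it is usually carryover, and a minute or two of rinsing should clear it. For the same reason, record your baseline blank before the first stained tube of the day, so that you are comparing like with like.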